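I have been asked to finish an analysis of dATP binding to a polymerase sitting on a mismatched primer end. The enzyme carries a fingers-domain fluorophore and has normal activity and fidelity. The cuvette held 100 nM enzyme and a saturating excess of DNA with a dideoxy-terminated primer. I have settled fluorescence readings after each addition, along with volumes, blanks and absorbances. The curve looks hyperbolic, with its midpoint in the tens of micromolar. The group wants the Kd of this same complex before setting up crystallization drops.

My first question is whether I can call this midpoint a Kd. I would hesitate if it came from incorporation rates. In slow mismatch extension, rates can go on climbing after the active site is full, perhaps because another nucleotide binds weakly and hastens chemistry. Their midpoint then makes binding look too weak.

This primer has no 3′-OH, however. There is no chemistry to hasten, and the readings already describe binding at equilibrium. The ordinary fit is right, so I will proceed as follows.

1. I will subtract the blanks and multiply each reading by the current volume divided by the starting volume, which corrects for dilution.

2. I will look at the absorbances at the excitation and emission wavelengths. If they are appreciable, I will apply the usual inner-filter factor for a 1 cm cell, 10^((Aex + Aem)/2).

3. I will treat added dATP as free dATP. The enzyme concentration is at least a hundred times below the midpoint, so depletion is negligible.

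4. I will fit F = F0 + ΔF[N]/(Kd + [N]), where [N] is the dATP concentration, F0 is the starting signal and ΔF is the change at saturation.

5. I will confirm that the points bracket the midpoint, approach a plateau and scatter evenly around the curve. Then I will calculate a confidence interval.

6. I will report the result as the net Kd, stating the primer, temperature and magnesium concentration. It is a net constant because it includes both initial binding and enzyme closure.

The drops will contain the very complex that was titrated, so I do not need to establish how an extendable primer would behave. Stopped-flow and quench experiments would add nothing to this decision. The group can estimate occupancy under these solution conditions as [N]/(Kd + [N]), which gives about 95% when free dATP is twenty times the Kd.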